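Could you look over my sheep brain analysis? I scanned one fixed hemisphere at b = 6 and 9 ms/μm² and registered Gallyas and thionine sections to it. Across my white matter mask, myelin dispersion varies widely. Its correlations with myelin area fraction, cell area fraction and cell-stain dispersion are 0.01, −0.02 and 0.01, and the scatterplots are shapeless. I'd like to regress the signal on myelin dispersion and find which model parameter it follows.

Your single regression is fine. It would mislead if the dispersed voxels also had less myelin, because the resulting dip in spherical mean makes fanning resemble extra-axonal space replacing axons. Your dispersion is uncorrelated with density and both cell metrics, so adjustment would barely move its slope.

Regress each shell's l=0 and l=2 measures on centred dispersion with an intercept. Multiply the slopes by the dispersion range, bootstrap their uncertainty, and compare them with simulated changes in each parameter. Report the best candidate once you have seen that its predicted pattern fits.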